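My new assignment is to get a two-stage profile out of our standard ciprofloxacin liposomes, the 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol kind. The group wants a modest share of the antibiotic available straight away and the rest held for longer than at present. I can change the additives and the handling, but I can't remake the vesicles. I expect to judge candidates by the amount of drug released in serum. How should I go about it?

The usual move would be to try whatever surfactants are around and compare total release, but that total can't tell me whether drug was loose from the start or leaked during the test. I need to control and measure those two things separately.

Freezing gives me the slow stage. A single freeze-thaw with sucrose cuts early release of the trapped drug to about half. It crystallizes the drug inside the vesicles, and the lower dissolved concentration is probably why release slows. Polysorbate 20 or Brij 30, added first, gives me the fast stage, mainly as a burst that generally grows with dose.

I can't count on sugar to protect every mixture. Bench experience says that polysorbate 80, sorbitan monolaurate, sorbitan monooleate and poloxamers L44 and L62 leave lipid agglomerates, and the reason isn't known. Polysorbate 20 thaws clear, so I'll take that.

First I'll dilute to 12.5 mg/mL drug with 90 mg/mL sucrose at pH 6.0. That is about 4:1 sucrose to lipid by weight, and I shouldn't economize, because 2:1 turns cloudy soon after thawing. Next I'll mix in polysorbate 20, at 0.05% for a burst near a tenth or 0.1% for one near a fifth, and let it stand for thirty minutes. Then 1 mL aliquots go into liquid nitrogen, along with a surfactant-free control, while another control stays unfrozen. A −50°C freezer would work, but it gives more leakage, and more scatter, at the lower dose.

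I'll thaw at room temperature, vortex, and only then measure free drug, since most of it won't be there before freezing. Samples must be used promptly, as crystals can form outside the vesicles within a day.

In 50% serum at 37°C, I'll record percent free drug at the start, R0, and at thirty minutes, R30. My burst is R0, and my rate is 100 × (R30 − R0)/(100 − R0). Since the group wants only a modest first stage, I'll make the 0.05% version and report the two numbers side by side.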